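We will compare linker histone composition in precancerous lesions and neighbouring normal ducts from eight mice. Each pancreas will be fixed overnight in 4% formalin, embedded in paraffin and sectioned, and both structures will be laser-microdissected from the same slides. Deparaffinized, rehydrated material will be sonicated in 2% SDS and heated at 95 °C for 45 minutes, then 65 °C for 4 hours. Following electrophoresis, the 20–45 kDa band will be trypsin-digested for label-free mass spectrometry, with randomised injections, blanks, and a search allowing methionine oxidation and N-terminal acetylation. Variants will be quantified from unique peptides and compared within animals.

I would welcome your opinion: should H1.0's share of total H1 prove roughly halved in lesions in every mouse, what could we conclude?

Let's write down what we measure: H1.0 signal over total H1 signal in a lesion, divided by the same ratio in that mouse's ducts. Any fixed difference in peptide response largely drops out, so we need to look for errors that differ between the two structures.

Formalin is the first candidate. It modifies and crosslinks lysines, heating reverses this incompletely, and our search will miss the modified peptides. H1.0 could well be recovered differently from the other variants. But both structures share fixation, storage, slide and extraction. To fake a halving, lesions would have to lose about twice as much H1.0, relative to other H1s, in every animal. Differences in chromatin packing might contribute a little, but such a selective effect on similar proteins after overnight fixation is unlikely.

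Next, lesions may proliferate more and carry more phosphorylated H1, which our search also misses. That would mainly hide peptides from the replication-dependent variants, shrinking the denominator and raising H1.0's apparent share. It therefore works against the result we are imagining.

Finally, thin normal ducts may yield less material, and the two captures may include different amounts of stroma. Either would have to be substantial to produce a twofold shift. We can look at the capture images and confirm that the drop holds across several H1.0 peptides measured well in both samples, but reasonably clean dissections should not manufacture it.

So we could conclude that H1.0 makes up roughly half as much of the linker histone pool in these lesions as in neighbouring normal ducts. The paired fold change is more trustworthy than the absolute percentages. It would not tell us whether H1.0 per nucleosome fell or the other variants rose, nor whether the shift drives lesion formation or reflects proliferation or cell of origin.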